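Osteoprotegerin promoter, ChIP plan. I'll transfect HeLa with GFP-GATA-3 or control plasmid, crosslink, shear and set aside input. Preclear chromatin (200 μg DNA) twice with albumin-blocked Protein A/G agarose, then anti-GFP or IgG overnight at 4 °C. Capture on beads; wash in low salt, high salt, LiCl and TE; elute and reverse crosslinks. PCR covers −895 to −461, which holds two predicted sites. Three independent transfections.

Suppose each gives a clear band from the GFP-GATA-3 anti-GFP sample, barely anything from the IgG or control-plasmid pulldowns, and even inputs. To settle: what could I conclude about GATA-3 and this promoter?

The controls address the main sources of a false band. A nearly empty IgG lane argues against chromatin sticking to beads or immunoglobulin, the control-plasmid lane argues against anti-GFP recognising an endogenous protein, and even inputs make unequal starting material unlikely.

An overexpressed DNA-binding protein could also crosslink throughout the genome. To explain the result, however, this scattered binding would have to supply most of a clear band after stringent washing. Some contribution is expected, but GATA-3 prefers its recognition motif and this region contains two candidates, so occupancy is the likelier explanation. Amplifying a distant, motif-free region from the same eluates would measure how selective it is.

Resolution sets a firmer limit. The amplicon spans about 435 bp and sheared fragments are typically several hundred bases long, so either site, a neighbouring site or tethering through another protein could produce the signal.

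The result would support the conclusion that expressed GFP-GATA-3 associates with the osteoprotegerin promoter at or near −895 to −461 in HeLa cells. It would not establish which site is used, whether endogenous GATA-3 binds, or whether transcription changes. Site mutations in a reporter and osteoprotegerin mRNA measurements would be the natural next steps.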